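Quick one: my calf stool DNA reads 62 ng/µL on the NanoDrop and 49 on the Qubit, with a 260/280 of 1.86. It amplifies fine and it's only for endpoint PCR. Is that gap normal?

Yes, that gap is normal, and your DNA is fine to use. The NanoDrop reads about 27% higher, which is good agreement for stool. It counts everything absorbing at 260 nm, including RNA and free nucleotides, whereas the Qubit dsDNA assay is selective for double-stranded DNA. Your 260/280 of 1.86 is also where it should be.

Use the Qubit's 49 ng/µL for calculations and keep the template volume that already works. There is no need for further cleanup.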